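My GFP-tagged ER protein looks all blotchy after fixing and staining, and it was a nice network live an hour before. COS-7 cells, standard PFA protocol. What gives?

Most likely it's a fixation artefact. PFA crosslinks slowly enough that ER tubules can bead and fragment before they are stabilized, especially after a cold PBS rinse. Adding a little glutaraldehyde usually solves it.

Next time, use 3% PFA plus 0.1% EM-grade glutaraldehyde in PBS or PHEM buffer, warmed to 37 °C. Remove the medium, add the fixative immediately without rinsing, and leave it for 10 to 15 minutes. Use methanol-free PFA, since the methanol in formalin can damage membranes. Rinse, quench the autofluorescence with freshly made 1 mg/ml sodium borohydride in PBS for about 7 minutes, and wash three times. Borohydride can dim GFP, but an anti-GFP antibody or nanobody will recover the signal.

The second suspect is permeabilization, because Triton can extract or clump ER membrane proteins and let poorly fixed luminal ones escape. Limit it to 0.1% for 5 minutes, or use 0.1% saponin throughout the staining if your epitope is accessible that way. Less likely, the cells deteriorated during that hour through strong illumination or sitting on the bench, so fix straight from the incubator.

To find the guilty step, image the same cells live, after fixation, and after detergent, ideally in a glass-bottomed dish. Blotches that appear in the fixative call for glutaraldehyde, while those that appear after detergent call for gentler permeabilization. If all is well until mounting, suspect drying or squashing. Judge by the thin cell edge in modest expressers, where single tubules are easiest to see, and check the GFP channel separately, since blotches only in the antibody channel suggest aggregates that you can spin out.

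If glutaraldehyde kills your antibody's epitope, drop it to 0.05%, or use warm 4% PFA alone for 15 to 20 minutes and accept some beading. Avoid methanol fixation, which preserves both ER and GFP poorly. For measurements of network shape, live images remain your best option.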